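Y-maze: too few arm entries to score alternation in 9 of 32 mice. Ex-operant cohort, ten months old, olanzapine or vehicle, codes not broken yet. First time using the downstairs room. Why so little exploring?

Olanzapine sedation is my first bet, since it readily suppresses exploration in mice. I'd consider these causes in order:

1. The drug may be too active at testing. Ask someone independent to check whether the nine cluster in one group, after you have fixed your exclusion rule in writing. If they are mostly on olanzapine, lower the dose or, with chronic treatment, test just before the daily dose.

2. The new room may be making them anxious, especially if both groups are affected. On video, look for freezing and stretched postures, whereas sedated mice look slack and slow. Use about 20 to 40 lux, check for noise and rat odour, and allow an hour to settle after transport.

3. Older, heavily handled mice often explore less, particularly if they gained weight after food restriction ended. Compare entries with body weight, and test early in the dark phase.

Retest the whole cohort after about a week, in the familiar room with fresh visual cues, for eight minutes each. Keep your minimum entry criterion, and report entries and exclusions by group, because dropping nine could bias the comparison. If they still won't move, use rewarded T-maze alternation, which relies less on curiosity.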